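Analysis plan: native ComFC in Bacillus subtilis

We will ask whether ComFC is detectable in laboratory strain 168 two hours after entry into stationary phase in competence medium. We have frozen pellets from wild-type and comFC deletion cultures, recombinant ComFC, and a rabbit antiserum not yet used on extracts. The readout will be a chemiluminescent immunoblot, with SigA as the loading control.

The first blot will compare sample treatments, because routine boiling may abolish a ComFC band without affecting SigA. Evidence across homologues is lacking, so neither outcome is assumed. Pellets will be sonicated on ice with protease inhibitors and mixed with reducing Laemmli buffer. Equal aliquots will be left at room temperature for 10–15 minutes or heated at 95 °C for 5 minutes, then run together. We will adopt the treatment giving the strongest band absent from the deletion strain. Blank boiled lanes alone will not count as evidence against expression or the antiserum.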